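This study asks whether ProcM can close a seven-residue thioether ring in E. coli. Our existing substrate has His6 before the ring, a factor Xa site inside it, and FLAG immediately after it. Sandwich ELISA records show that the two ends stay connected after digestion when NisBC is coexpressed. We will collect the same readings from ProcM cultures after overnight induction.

Ordinarily one would replace only the leader and synthetase, but that overlooks the tags, which the enzyme must also accept. Highly charged FLAG can suit NisBC yet prevent cyclization by ProcM. Our primary construct will therefore carry the more neutral HA, with the FLAG version run in parallel. For each, we will report 100 times the digested signal divided by the mock-digested signal, against a control lacking synthetase. Resistance with HA alone will be read as tag incompatibility. Support for this substitution is limited, so both versions stay in the analysis.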